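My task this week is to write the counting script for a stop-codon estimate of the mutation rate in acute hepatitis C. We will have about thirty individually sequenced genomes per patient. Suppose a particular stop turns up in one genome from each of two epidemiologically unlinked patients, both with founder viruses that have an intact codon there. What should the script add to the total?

It should add two, as usual. I would worry about overcounting if several genomes from one acutely infected patient shared a stop, even across visits. Those would probably trace to a single mutation, once I had screened out editing hotspots, where stops recur independently, as they do at APOBEC3 sites in HIV-1 cellular DNA.

Here the patients are unlinked and neither founder carried the stop, so the copies cannot have been inherited from one event. Each patient contributes only one copy, leaving nothing to merge. I will have the script count both.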